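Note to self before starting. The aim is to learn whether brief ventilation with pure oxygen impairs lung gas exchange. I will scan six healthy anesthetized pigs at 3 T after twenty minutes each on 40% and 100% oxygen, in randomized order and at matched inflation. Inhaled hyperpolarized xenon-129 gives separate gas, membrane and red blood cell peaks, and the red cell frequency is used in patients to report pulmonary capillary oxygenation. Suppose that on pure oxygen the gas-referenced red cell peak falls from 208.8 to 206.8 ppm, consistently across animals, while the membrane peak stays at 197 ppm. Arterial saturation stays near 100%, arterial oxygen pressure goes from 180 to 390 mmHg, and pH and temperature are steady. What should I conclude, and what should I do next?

In patients, a lower red cell frequency means less oxygenated blood, so I am tempted to read this as impairment. Pure oxygen can cause absorption atelectasis, and my ratio of arterial oxygen pressure to inspired fraction falls from 450 to 390. But that ratio varies with inspired fraction even in an unchanged lung. Besides, collapsed alveoli receive no xenon. My signal comes mainly from blood beside ventilated alveoli, where pure oxygen should make capillary saturation rise sooner.

Oxygen is also paramagnetic, so could it have moved my gas reference? That would shift both dissolved peaks together, and the membrane peak stays put. It also relaxes xenon faster, but that chiefly costs amplitude. The xenon dose dilutes alveolar oxygen, yet comparable doses cannot leave the pure oxygen condition with less. Temperature, pH, inflation and order are accounted for. The change seems to belong to the red cells.

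What makes that peak, physically? Xenon enters hydrophobic cavities in hemoglobin, and its frequency reflects those sites and how they change when oxygen binds. The calibration is therefore a property of a particular protein. I know that the human peak lies near 218 ppm, about ten away from these pigs, so xenon already experiences their red cells differently. I have no grounds to assume that the human slope, or even its sign, carries over.

Could saturation have risen when arterial blood was already full? Yes, because I sample blood along the capillary, and both faster loading and richer venous blood raise that average. Two ppm is large for such a change, which keeps me cautious about the mechanism, but the direction fits a reversed response in pigs.

I conclude that these data do not show impaired exchange. My best guess, more likely than not, is that the pig peak falls as oxygenation rises. Before scanning more animals, I will measure xenon spectra in their blood across measured saturations, extending to hyperoxic tensions, at 3 T and physiological temperature and pH, with human blood alongside to confirm that the setup reproduces the familiar direction.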